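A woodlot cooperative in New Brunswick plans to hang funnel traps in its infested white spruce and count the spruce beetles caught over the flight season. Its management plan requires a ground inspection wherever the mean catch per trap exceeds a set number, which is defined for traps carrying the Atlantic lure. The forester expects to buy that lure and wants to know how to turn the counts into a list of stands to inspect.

Begin with how a count arises. As a rough model, expected catch is C = kN, where N is the local abundance of flying beetles and k describes how effectively the trap and lure collect them over the season.

When the goal is specimens, we want k large. The Atlantic lure then falls short in infested New Brunswick stands, where MCOL, seudenol and spruce terpenes catch several times as many.

Here the goal is a decision, and the threshold T is defined for the Atlantic lure. Writing that lure's efficiency as a, the threshold corresponds to an abundance of T/a. With the same lure, C > T means aN > T, or N > T/a. The efficiency cancels, so its low value does no harm.

A lure with efficiency ra would cross the threshold at T/(ra), triggering inspections at a fraction of the intended abundance. Using it would require side-by-side calibration first.

The forester should therefore buy the Atlantic lure, follow the prescribed trapping period, average the identified spruce beetles per trap, and inspect each stand that exceeds T.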